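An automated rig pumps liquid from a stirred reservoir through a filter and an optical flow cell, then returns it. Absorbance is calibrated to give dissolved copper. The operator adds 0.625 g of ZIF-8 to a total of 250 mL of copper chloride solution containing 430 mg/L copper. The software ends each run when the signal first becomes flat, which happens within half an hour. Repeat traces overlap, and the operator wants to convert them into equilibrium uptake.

Begin with the copper balance. In a closed loop with negligible losses to the tubing, whatever leaves the liquid is in the solid, so

q = (C₀ − Cₜ)V/m,

where C₀ and Cₜ are the starting and current concentrations, V includes the loop volume, and m is the initial sorbent mass. The supply sets a ceiling of C₀V/m, here 172 mg/g, which uptake need not reach.

Next, express both rates per gram of sorbent:

dCₜ/dt = (m/V)(release rate − capture rate).

Fresh solid captures quickly, so concentration falls. If the solid then transforms into something that holds less, release overtakes capture and concentration climbs. The slope is therefore zero both at the turning point and at the final plateau. The software may be stopping at the first, where uptake is greatest. Neither overlapping traces nor excess solid excludes this.

For ZIF-8 under such conditions, settled uptake can be roughly 20–25% below the half-hour value. The mechanism is inferred and laboratories disagree about the effect, so test for it as follows.

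1. Disable the automatic stop and record for 24 hours, logging at least every five minutes for the first two.
2. Confirm several optical readings by elemental analysis of fresh filtrate, because dissolved linker or fine particles can alter absorbance.
3. Inspect the concentration trace before fitting. A rise after the minimum that exceeds run-to-run scatter signals release.
4. Calculate equilibrium uptake qₑ from a sustained late plateau, and label any earlier maximum as transient.
5. If uptake falls, distrust the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, with rate constant k. It permits only rising uptake, and a curved plot of t/q against t warns of failure.
6. Compare diffraction patterns of the starting and recovered solids. Weigh and digest the latter to balance copper and zinc. If the phase has changed, assign qₑ to the transformed material.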